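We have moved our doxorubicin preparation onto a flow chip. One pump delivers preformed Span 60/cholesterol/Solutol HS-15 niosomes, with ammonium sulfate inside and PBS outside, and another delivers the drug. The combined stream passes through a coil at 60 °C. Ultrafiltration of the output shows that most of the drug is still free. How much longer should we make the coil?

Turn off the heater before adding tubing. These niosomes admit doxorubicin at room temperature, and longer heating probably just drains the gradient that traps it. Also exchange the feed into 0.1 M Tris, pH 9.0, shortly before running, which may roughly double measured entrapment. Keep the output dark and assay it after 15, 30 and 60 minutes. Supporting data are few, so compare against your present settings. Run Tris-filled vesicles to measure the uptake that needs no gradient, and drug alone to catch precipitation, degradation or filter losses.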